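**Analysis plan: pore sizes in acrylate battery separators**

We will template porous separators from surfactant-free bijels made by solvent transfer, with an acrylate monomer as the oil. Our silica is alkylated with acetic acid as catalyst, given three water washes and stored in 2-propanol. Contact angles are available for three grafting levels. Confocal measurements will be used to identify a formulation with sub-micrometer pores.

We will analyze pore size against both grafting level and last aqueous pH. Washing alone leaves silica near pH 3, limiting its ionization even after solvent exchange. We will therefore titrate aqueous portions to pH 7 and 8 with 0.1 M NaOH before they enter 2-propanol, keeping an unadjusted control.

This can refine domains roughly tenfold, despite the expected electrostatic barrier to adsorption. Contact angles hardly respond, so they will not determine our selection. The benefit is unconfirmed for this oil, so we will compare every combination across the full sample thickness.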